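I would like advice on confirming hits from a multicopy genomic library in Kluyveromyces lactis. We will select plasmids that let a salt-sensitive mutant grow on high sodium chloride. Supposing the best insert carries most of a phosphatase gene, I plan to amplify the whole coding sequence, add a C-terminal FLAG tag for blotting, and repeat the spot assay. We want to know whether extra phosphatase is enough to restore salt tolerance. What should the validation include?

A library clone and a tagged subclone can both rescue because each changes the protein's C-terminus, even when the wild-type gene does nothing. An insert that ends inside a gene can add a vector-encoded tail, and about ten foreign residues can be enough. This is established for the kinase Sgv1 in H3K36R budding yeast on caffeine. For your organism, gene and tag, it is a reason to check before treating the FLAG construct as confirmation.

1. Sequence both insert–vector junctions. Translate any frame that runs into the vector as far as its first stop, and record the residues lost and gained. A missing 3′ end only flags a risk, because the intact gene may rescue just as well.

2. Clone the full-length, untagged gene, with its own promoter and 3′ UTR, into the library vector. This is the construct that answers your question.

3. Spot matched dilutions of the mutant carrying that clone, empty vector, the library plasmid and the FLAG version on the same salt plates. Comparable rescue by the untagged gene supports ordinary dosage suppression.

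4. If it fails, keep the candidate. The library plasmid and your clone also differ in insert boundaries and 3′ UTR, either of which could be responsible. From the wild-type clone, rebuild the exact library variant and make a full-length version with an unrelated tail, holding promoter and 3′ UTR constant. Rescue by both shows that altering the terminus causes suppression.

5. Before claiming that a tail changes function, compare tailed and untagged protein levels with an antibody that detects both. The tail might simply change how much protein accumulates.

6. To ask whether rescue needs catalysis, put known inactivating substitutions into a suppressing construct and the library plasmid. Confirm that the mutant proteins accumulate before interpreting lost rescue.

Build the untagged clone alongside the FLAG one, and report the exact allele that restores growth.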